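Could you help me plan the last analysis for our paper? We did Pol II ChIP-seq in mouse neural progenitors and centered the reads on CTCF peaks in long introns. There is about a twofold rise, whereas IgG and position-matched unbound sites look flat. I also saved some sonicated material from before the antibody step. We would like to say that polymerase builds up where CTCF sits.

Sequence the saved material as input, to ChIP depth. These sites can yield two- to threefold more DNA before immunoprecipitation, even when your other controls look flat. Profile ChIP and input at both site sets, calculate (ChIP/input at CTCF)/(ChIP/input at controls) per bin, and apply Fisher's exact test to the four counts. Near one, report no detectable enrichment beyond input. Above one, first exclude an input dip. Then confirm independently, for example with a sense-strand GRO-seq peak, because active promoters and highly transcribed genes can exceed input without true occupancy.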